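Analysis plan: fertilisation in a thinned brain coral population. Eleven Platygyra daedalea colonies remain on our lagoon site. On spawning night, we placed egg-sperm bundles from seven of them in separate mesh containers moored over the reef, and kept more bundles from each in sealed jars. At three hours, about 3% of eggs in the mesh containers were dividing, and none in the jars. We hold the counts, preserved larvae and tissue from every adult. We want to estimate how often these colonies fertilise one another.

We will not subtract the jars and credit neighbours with the remainder, because all 3% could be selfing. Bundled eggs meet their parent's sperm, and limited evidence suggests selfing can begin hours late, after our jars were scored. Only offspring genotypes establish the sperm source. We will genotype larvae and adults at several hundred SNPs and assign paternity with each mother included as a candidate father. Outcrossed fertilisation will equal total fertilisation multiplied by the fraction of larvae carrying non-maternal alleles beyond genotyping error. Until then, 3% is only an upper bound.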